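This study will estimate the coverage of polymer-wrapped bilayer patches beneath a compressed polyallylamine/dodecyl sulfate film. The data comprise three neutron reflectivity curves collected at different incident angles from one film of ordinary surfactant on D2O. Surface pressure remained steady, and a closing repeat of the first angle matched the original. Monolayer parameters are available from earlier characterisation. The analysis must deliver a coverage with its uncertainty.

All three curves will be fitted with one structure and one patch coverage. Separate coverages need testing when curves come from different isotopic compositions, since deuteration may shift assembly beneath the monolayer. Here, every curve describes the same stable film in one composition, and only the angle changes.

We will therefore share all thicknesses and volume fractions, apply each angle's resolution, check scaling where the curves overlap and minimise their combined χ². Coverage will be reported with its confidence interval as the value for ordinary surfactant on D2O.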